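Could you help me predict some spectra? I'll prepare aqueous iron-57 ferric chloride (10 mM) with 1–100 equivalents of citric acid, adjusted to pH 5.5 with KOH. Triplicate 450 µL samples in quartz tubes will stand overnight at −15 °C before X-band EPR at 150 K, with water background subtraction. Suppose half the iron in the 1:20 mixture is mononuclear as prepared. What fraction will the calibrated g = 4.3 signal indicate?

Following the iron, I start with 5 mM mononuclear iron in 200 mM citrate. The coupled clusters contribute little at g = 4.3, so faithful trapping would give one half.

But −15 °C doesn't trap this solution. Unless it supercools, nearly pure ice grows and leaves iron, citrate and potassium salts in liquid pockets, roughly tenfold concentrated by my estimate. The complexes then have all night to exchange ligands at altered concentration, ionic strength and pH. Crowding the iron favours clustering, while concentrating citrate favours the mononuclear bis-citrate complex, so I can't assume the original balance survives.

Cooling to 150 K then locks in those pockets, containing roughly 0.1 M iron. Even mononuclear complexes are now close enough for magnetic interactions to broaden their signal, lowering its height and moving intensity into wings easily lost in the baseline. Neither water subtraction nor a well-dispersed standard corrects that.

I'd expect an apparent fraction below one half, possibly far below, although the value needs measuring and won't reliably describe the prepared liquid. I'd equilibrate the samples unfrozen, freeze them rapidly with a glass former such as glycerol, check that the additive doesn't itself shift speciation, and compare with the overnight treatment.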